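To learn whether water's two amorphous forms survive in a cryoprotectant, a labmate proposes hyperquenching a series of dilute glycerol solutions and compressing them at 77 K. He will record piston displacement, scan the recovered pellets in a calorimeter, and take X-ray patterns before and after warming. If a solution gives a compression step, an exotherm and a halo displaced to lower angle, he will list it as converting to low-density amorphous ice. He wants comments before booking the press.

Those three observations would document a structural change without establishing its mechanism. Hyperquenched 5.8 mol % LiCl gives all of them, with its exotherm close to water's transformation temperature, yet it apparently just relaxes. That imitation is established only for that composition and preparation, and results are not uniform across labs. For glycerol, he should look in his own series for the concentration at which the dense glass loses its separate, lower glass transition.

Here is a workable procedure.

1. Pressure-anneal every compressed sample, including a pure water reference. One route is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench to 77 K. Annealing exposes the lower transition, so its absence from an unannealed pellet is no evidence of relaxation.
2. Record the first heating at ambient pressure and 30 K/min. This comparison matters most. Water should show a glass transition near 120 K, ahead of its exotherm. If it does, and a solution shows just one large heat-capacity step, relaxation is favored for that solution.
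3. Stop just past the exotherm to avoid crystallization, anneal at 128 K for 30 minutes, cool and rescan. Expanded water has a different, weak transition at about 128–136 K. He should not classify samples by a large rescan step. LiCl that is frozen, pressure-amorphized and annealed can have one near 140 K while retaining its lower transition and polyamorphic exotherm, which persist to about 10 mol %.
4. Collect diffraction throughout warming on another piece. Water's halo jumps, with two halos briefly present together. Smooth drift supports relaxation, but broad overlapping halos can look the same, so the calorimetry must agree.

Solutions with distinct dense and expanded glass transitions can go on his list as polyamorphic. Those that lose the lower transition and also drift should be entered as probably relaxing, with the product described simply as expanded glass.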